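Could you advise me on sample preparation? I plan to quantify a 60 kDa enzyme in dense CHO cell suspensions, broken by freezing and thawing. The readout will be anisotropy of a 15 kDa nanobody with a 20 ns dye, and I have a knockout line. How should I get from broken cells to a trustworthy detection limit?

Most people would worry that binding won't change the signal enough, but your probe's mass rises fivefold and its dye lives long enough to register that.

My concern is that you infer an amount from a motion. When surroundings also govern that motion, their effect gets credited to the thing being measured. Lung cultures under deeper liquid, for instance, may seem slower at transporting particles merely because the journey is longer.

Your probe's surroundings include DNA and RNA, which may slow it, probably by thickening the lysate. That would imitate enzyme.

They survive hard spinning, even when the supernatant looks clear, so remove them before investigating optics. Add 5 mM MgCl2, omit EDTA, and try Benzonase for 90 minutes at 37 °C before spinning. Test my suspicion in CHO by comparing knockout lysate incubated with and without nuclease, then set your limit on digested blanks.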